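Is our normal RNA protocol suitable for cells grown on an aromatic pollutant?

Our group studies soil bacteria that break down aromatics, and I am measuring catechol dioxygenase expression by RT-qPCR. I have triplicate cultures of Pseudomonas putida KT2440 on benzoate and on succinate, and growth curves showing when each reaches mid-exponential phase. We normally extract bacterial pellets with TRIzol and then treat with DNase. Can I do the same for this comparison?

Yes, your normal protocol is a sound choice.

Some pollutant degraders do need special handling, notably Rhodococcus and Gordonia. They are wrapped in a waxy layer of mycolic acids, and forcing them open with steel beads usually ruins the RNA. For those genera, you would digest with lysozyme (40 mg/mL, 37 °C, one hour, no detergent) and purify on silica.

Your organism is a Pseudomonas, however. It has a Gram-negative envelope with thin peptidoglycan and no mycolic acid layer, whether it grows on benzoate or succinate. Phenol and guanidinium lyse it readily, so the extended digestion has no obstacle to overcome.

Harvest both sets at a comparable growth stage and lyse promptly, or stabilize the cells if they must wait. Stay within the recommended biomass per volume of TRIzol, and complete the extraction as you always do. Keep your DNase step and confirm that it worked using reactions without reverse transcriptase. If the absorbance ratios are good and the 23S and 16S bands are clean, carry on to the qPCR.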